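Beside a fibroblast's nucleus sits a cluster of recycling membranes. Expressing a fluorescent probe for the lipid PI3P can scatter it, because the probe ties up the lipid needed to supply it. Cargo still leaves the cell normally, so little seems amiss. A label can thus produce the abnormality seen in the picture.

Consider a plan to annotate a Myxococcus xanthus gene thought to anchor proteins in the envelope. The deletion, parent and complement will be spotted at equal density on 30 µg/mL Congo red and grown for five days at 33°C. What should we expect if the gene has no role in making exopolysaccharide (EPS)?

Again the label meets living cells and has time to act on them. The dye corresponds to the probe, and the spot's growth to the cluster, although the harm here comes from toxicity. Routine Congo red concentrations can inhibit envelope mutants. If this one is sensitive, expect a pale or smooth spot despite normal EPS, and a normal complement because resistance returns. The gene could then be wrongly annotated.

Before assigning a function, count triplicate tenfold dilutions on 1.5% agar with and without dye, and compare each strain's ratio of counts. Stain independently with 50 µg/mL calcofluor white and 20 µg/mL trypan blue on separate 0.5% agar plates, verifying similar growth. Poorer survival with normal independent staining means Congo red sensitivity without a detectable EPS defect.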